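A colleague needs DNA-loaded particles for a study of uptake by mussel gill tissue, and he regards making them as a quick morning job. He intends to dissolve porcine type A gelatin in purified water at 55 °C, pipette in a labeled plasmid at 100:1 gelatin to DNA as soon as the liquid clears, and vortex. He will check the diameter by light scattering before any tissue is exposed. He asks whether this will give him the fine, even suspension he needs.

The measured size of these particles depends on how warm the gelatin is when the plasmid goes in. At 100:1 in water, type A gelatin mixed with plasmid at 55 °C forms much less uniform particles, over double the diameter obtained at 37 °C or room temperature. A clear solution therefore tells him only that the powder has dissolved. My review asks for one change. He should dissolve at 55 °C as planned, move the tube to a 37 °C bath beside the plasmid, and combine them once both have reached that temperature.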